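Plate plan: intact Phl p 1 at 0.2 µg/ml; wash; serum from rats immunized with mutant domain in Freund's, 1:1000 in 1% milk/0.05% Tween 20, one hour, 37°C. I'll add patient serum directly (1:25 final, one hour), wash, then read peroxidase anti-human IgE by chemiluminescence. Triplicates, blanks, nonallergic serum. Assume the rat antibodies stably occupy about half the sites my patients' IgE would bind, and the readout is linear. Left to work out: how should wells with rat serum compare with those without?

Your signal comes from patient IgE that binds coated Phl p 1 and survives the wash, so the question is whether leaving the rat serum in the well gives that IgE anywhere else to go. Free rat antibodies can keep competing for the coat, but your assumption of stable half occupancy already covers that. Soluble allergen could capture IgE and carry it away, but you wash after coating, and any immunogen remaining in rat serum diluted 1:1000 should be negligible. Patient IgG also competes for the allergen, but it does so in both sets of wells.

The other possibility is extra signal from the bound rat antibodies, either because the conjugate recognizes them or because a patient has IgE against rat immunoglobulin. This would have to reach about a fifth of the uninhibited signal to turn 50% inhibition into 30%. That is unlikely with an IgE-specific conjugate and typical grass-allergic sera. Your nonallergic serum, run with rat serum, will show any conjugate cross-reaction. Freund's adjuvant raises antimycobacterial antibodies too, but these have no obvious target on your plate and should wash away.

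You should therefore see about half the blank-subtracted signal in wells with rat immune serum, or roughly 50% inhibition, calculated as 100 × (1 − signal with rat serum/signal without). Give the comparison wells the same volume of milk/Tween diluent, ideally also including a set with preimmune rat serum at 1:1000. Individual patients will fall on either side of 50%, depending on how much of their IgE targets the covered epitopes.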